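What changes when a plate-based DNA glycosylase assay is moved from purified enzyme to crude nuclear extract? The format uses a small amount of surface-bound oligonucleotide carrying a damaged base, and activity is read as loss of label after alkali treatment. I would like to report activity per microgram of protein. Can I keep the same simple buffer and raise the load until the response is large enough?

Crude extract contains many proteins that bind DNA, and a coated well offers them very little of it. They can therefore bury the substrate before the glycosylase reaches it. Expect slight activity at low loads and declining activity above roughly 0.5 µg per well, however good your purified enzyme looks. Moderate salt and blocking protein are not dependable remedies.

The essential change is to give those proteins something else to bind. Make competitor DNA part of the buffer for samples and standards alike. Herring sperm DNA at 1 µg/ml suits 100 mM NaCl and wells coated with 100 µl of 0.5 nM oligonucleotide. For other conditions, increase competitor at your largest protein load until cleavage stops improving, making sure the standards do not move. Then assay a range of extract amounts, read their activities from the standard curve, and report the slope of the proportional region.

Treat the 0.5 µg figure as approximate. Its support is narrow and concerns uracil excision, so let your own dilution series set the working range.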